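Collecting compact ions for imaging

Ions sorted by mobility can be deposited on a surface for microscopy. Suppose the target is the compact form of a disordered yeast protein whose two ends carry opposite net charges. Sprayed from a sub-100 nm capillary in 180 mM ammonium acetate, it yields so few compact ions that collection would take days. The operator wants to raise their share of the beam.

The remedy is to lower the ionic strength, I = ½Σcᵢzᵢ², summed over the concentrations and charges of all ions, including volatile ones. Start near 20 mM ammonium acetate and omit NaCl. Either salt weakens the attraction between the ends, producing extended, highly charged ions. Adding sodium to compact them fails because this expansion exceeds any contraction from adducts. Support comes from a single protein, so verify the gain by comparing the intensity-weighted compact fraction over all charge states in both buffers, at fixed capillary size and gentle settings.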